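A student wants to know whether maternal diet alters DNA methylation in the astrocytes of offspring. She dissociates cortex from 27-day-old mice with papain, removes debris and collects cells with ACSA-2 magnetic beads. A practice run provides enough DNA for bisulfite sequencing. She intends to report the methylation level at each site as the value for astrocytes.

**1. Whose DNA is she likely to have?**
Perhaps only 60% comes from astrocytes. O4-positive oligodendroglia can co-purify and contribute about a third, blending in their own methylation patterns.

**2. What should she change?**
Before ACSA-2 labelling, she should bind those cells to anti-O4 beads and trap them on a column, then select astrocytes from the flow-through and washes.

**3. What improvement can she expect?**
Astrocytes should reach about 85%, and O4-positive cells should drop to around 6%. Evidence is sparse, so she should stain preparations made with and without depletion.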